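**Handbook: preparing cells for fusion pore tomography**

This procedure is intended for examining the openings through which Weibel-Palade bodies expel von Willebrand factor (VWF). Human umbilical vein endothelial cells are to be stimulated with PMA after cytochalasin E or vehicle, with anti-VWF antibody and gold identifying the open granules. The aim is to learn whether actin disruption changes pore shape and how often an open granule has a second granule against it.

1. Keep anti-VWF antibody out of the stimulation medium. Together with cytochalasin E, it raises granule contacts in these cells from roughly a tenth to a half. The drug alone causes no rise and antibody alone very little, so live labelling makes a combined effect look like the drug's.
2. Fix before adding antibody and 10 nm gold. External VWF is then marked when the label can no longer influence secretion.
3. Trace serial sections, because a neighbour can lie outside one slice.
4. Compare pores and contacts only between samples prepared in this order.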